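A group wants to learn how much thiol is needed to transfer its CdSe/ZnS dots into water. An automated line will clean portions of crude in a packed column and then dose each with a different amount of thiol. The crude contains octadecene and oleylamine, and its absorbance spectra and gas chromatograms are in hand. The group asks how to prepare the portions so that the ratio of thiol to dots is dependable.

The telling detail is the octadecene, which barely mixes with methanol. The preparation follows from that.

1. The ratio depends on how many dots survive cleanup, while leftover oil and ligands can interfere with exchange. Both capture and washing therefore matter.
2. Absorbance in the product comes only from dots that the bed retained. Precipitating with ethanol retains them poorly, because flocs have little grip on beads.
3. Undissolved oil does cling to hydrophobic surfaces, taking its dots along. Therefore, load crude together with methanol onto methanol-conditioned, nonporous octadecyl-silanized beads.
4. Impurity peaks shrink as solvent extracts that film. Since ethanol extracts harder but erodes the film, it must come last and briefly. With VE defined as the volume eluting 99.5% of a dye pulse, use about 2 VE of methanol, then 0.5 VE of ethanol, and release the dots with hexane.
5. Dot quantity is proportional to dilution-corrected first-exciton absorbance times volume, so scale each thiol dose to that value for the eluate.

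Expect to lose about a fifth of the dots. Supporting evidence is sparse, so verify recovery and residual ligands before comparing doses.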